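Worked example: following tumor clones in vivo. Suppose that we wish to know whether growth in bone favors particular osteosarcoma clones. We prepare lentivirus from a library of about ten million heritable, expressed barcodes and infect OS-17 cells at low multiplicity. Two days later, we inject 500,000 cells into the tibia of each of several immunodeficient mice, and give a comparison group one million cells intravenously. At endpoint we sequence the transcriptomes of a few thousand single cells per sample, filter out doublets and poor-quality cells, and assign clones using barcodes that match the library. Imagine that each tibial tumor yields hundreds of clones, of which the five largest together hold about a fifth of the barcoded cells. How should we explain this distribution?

Let's follow a barcode from the virus to the count. At low multiplicity, most labelled cells receive one tag. Two days allows roughly one or two divisions, so each clone enters the mouse as one or a few cells. Could a common tag make unrelated cells look like one large clone? Our top five average 4% each. If roughly 100,000 injected cells are labelled, reaching that share without differential growth takes about 4,000 cells per tag. In a ten-million-member library, that is around 400,000 times the average representation. Ordinary library skew is far smaller, and sequencing the starting pool would reveal such an extreme.

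Next, cells leak from the injection site, die or stay dormant, while survivors pass their tags to descendants. We then lose cells through dissociation, filtering and barcode silencing or dropout. Sampling a few thousand misses many small clones, so hundreds is a lower bound. But 4% of, say, 2,000 barcoded cells is 80 cells, against about seven expected for 300 equal clones. Sampling noise cannot explain that, and recovery would need to differ about tenfold between clones to mimic it.

We should therefore read this as polyclonal growth with real, unequal expansion: many founders contribute, and a few leave disproportionately many descendants without taking over. Whether those few were inherently suited to bone or simply started early in a good location remains open. To test that, we would expand the barcoded pool before splitting it, then ask whether the same clones repeatedly win in tibias compared with lungs.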